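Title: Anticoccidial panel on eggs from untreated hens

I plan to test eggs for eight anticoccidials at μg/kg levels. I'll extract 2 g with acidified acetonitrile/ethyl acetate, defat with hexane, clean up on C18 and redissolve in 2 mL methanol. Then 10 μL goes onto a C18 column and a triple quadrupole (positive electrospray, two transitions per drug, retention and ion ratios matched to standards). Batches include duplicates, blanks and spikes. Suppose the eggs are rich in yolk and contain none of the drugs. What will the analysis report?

Yolk brings plenty of fat and phospholipid, much of which the hexane wash and C18 cleanup remove. Could something left over pass for a drug? It would have to match the retention time, precursor mass, both product ions and their ratio, which is very unlikely. A stray peak in one transition would fail identification, and contamination from preparation would show in the blanks. Residual lipid mainly suppresses ionization, which the spikes check, and suppression does not create residues. The analysis will report all eight anticoccidials as not detected, meaning below their respective detection limits, with duplicates agreeing and confirmed drug peaks appearing only in the standards and spiked samples.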